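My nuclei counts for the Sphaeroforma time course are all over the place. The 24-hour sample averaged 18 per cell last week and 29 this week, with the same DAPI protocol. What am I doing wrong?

Possibly nothing with the staining. My best bet is that the cultures were at slightly different stages. Sphaeroforma arctica nuclei double roughly every 11 to 12 hours at 12 °C, so 18 versus 29 is less than one doubling, and could simply be mostly 16 nuclei one week and mostly 32 the next.

Plot histograms of the counts you already have. If the peak has moved from 16 to 32, it's timing, usually from starter age or temperature. Use starters of the same age and density, the same dilution into the same batch of pre-cooled marine broth, and put a temperature logger beside the flasks.

If the main peak is unchanged but the tails differ, suspect a mixed inoculum or sampling. A few large coenocytes pull the mean up, and they settle quickly. Resuspend just before sampling, and if large cells are present at time zero, filter the starter to keep the small ones.

To rule out counting, recount about 30 cells from each week blind, using full z-stacks and identical settings. Cell diameter is a handy cross-check, since cells with more nuclei should be bigger.

Next time, fix samples at 0, 20, 24 and 28 hours, count at least 100 cells each, and report the fraction in each nuclear class. If runs are still offset, align them on the first doubling.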